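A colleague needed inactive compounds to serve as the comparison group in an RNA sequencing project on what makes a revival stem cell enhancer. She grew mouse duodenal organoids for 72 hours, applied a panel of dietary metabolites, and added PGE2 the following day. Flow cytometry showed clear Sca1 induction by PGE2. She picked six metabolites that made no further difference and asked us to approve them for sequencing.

Sca1 responses depend on culture age, because freshly plated organoids activate YAP for about three days and then quiet down. A metabolite that preserves this activity could potentiate PGE2 early yet appear inactive on her schedule. PGE2 remains effective later, so its success does not validate these negatives. Her comparison group could contain real enhancers, undermining any signature derived from it.

Approval should wait for an earlier test of all six at their present concentrations. She should add metabolite or vehicle one day after plating, renew it the next day with or without nonsaturating PGE2, and count live Sca1+ cells 24 hours later. All groups must be the same age, with 500 µM melatonin included to demonstrate detectable enhancement.

A metabolite qualifies as inactive if (combination − PGE2 alone) − (metabolite alone − vehicle) stays near zero across biological replicates while melatonin scores positive. Because the timing evidence rests on melatonin alone, she should also keep a late arm with equal exposures. Daily nuclear YAP staining through Day 4 will show when to dose the sequencing cultures.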